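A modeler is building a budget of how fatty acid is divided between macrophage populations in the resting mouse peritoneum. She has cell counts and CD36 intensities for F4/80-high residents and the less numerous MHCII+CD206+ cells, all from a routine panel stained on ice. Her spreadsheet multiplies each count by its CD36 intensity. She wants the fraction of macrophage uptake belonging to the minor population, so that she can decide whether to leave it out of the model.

A population's total uptake equals its cell number, N, times its mean uptake per cell, u. With m denoting MHCII+CD206+ cells and r denoting residents, the minor share is:

F = Nm × q/(Nm × q + Nr), where q = um/ur.

The spreadsheet substitutes the cold CD36 ratio for q, which makes q less than one. That assumes chilled surface receptor is proportional to warm uptake. Yet MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, and the minor subset actually takes up more BODIPY C16 per cell. Thus q exceeds one, in agreement with that subset's higher CPT1A, mitochondrial potential and Cd36/Pparg expression. Weighting by cell size repeats the error.

Because F rises with q, the spreadsheet understates the share and could discard a population that matters. Expect its share to exceed its fraction of the cells.

To obtain q, expose lavage cells to 5 µM BODIPY C16 for 20 minutes at 37 °C, wash cold, stain, and divide the subsets' background-subtracted mean probe signals. Calculate F per mouse before deciding. This budget describes probe uptake, does not establish oxidation, and needs remeasuring during inflammation.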